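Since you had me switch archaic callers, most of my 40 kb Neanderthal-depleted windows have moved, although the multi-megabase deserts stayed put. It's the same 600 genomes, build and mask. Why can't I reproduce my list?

Most likely your list depends on the caller, because 40 kb is about the length of a single Neanderthal tract. With only 1 to 2% ancestry, many windows have few or no carriers, so a handful of changed calls can move them across your cutoff. Callers also miss different short tracts, and even 600 genomes cannot recover one missed in every carrier. Large deserts average over those differences, which is why their stability is reassuring.

Check this first by looking up the old windows in the new output. If they still have low frequencies, you are seeing threshold effects or ties at zero. Keep all tied windows and compare continuous frequencies at 40 kb, 200 kb, 1 Mb and 5 Mb, using both thresholded calls and mean posteriors where available. Agreement should rise with window size, but may not be good until several megabases.

If they now contain substantial ancestry, compare total called sequence per genome and tract lengths. Different score or length cutoffs are the next suspect, so match their stringency and use the same archaic reference and outgroup where applicable. Also treat windows with too few informative sites as missing. If plots show the same pattern displaced, check window origins and coordinate conventions.

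Rerunning the old caller with its original version, settings and seed should recover your list. If it doesn't, something else in the pipeline changed.

I'd report the large deserts as the main result and keep small windows as tentative candidates only where both callers agree across thresholds. Check their recombination rates too, since tracts are shorter where recombination is high and both callers may miss them. Claiming selection on those windows needs neutral simulations with a realistic recombination map run through both callers, since drift also leaves empty windows.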